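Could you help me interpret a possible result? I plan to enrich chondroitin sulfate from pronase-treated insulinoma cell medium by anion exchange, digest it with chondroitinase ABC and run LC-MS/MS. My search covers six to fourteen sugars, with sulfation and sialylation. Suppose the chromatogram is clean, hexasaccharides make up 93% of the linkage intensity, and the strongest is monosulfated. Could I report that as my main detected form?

These peaks arise when the lyase trims each chain to a stub on its peptide, normally six sugars long. In material like yours, co-purified nucleic acids can inhibit trimming and leave mainly octasaccharides, which a narrow search overlooks. Your search would have seen them, however. With over nine-tenths of the signal in hexasaccharides and a clean chromatogram, you would have no reason to add a nuclease step. Keep your protocol, confirm the assignment from its fragments, and report the monosulfated hexasaccharide as the main detected form.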